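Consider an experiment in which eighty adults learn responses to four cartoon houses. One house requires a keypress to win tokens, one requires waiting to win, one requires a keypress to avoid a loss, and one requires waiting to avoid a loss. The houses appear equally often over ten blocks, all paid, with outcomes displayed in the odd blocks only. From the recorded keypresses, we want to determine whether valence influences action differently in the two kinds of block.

Every accuracy in this task is a press probability or its complement. Let a, b, c and d be the press probabilities for go-to-win, go-to-avoid, nogo-to-win and nogo-to-avoid. The accuracies are a, b, 1 − c and 1 − d, so Pavlovian bias is

B = (a − b) + [(1 − d) − (1 − c)] = (a + c) − (b + d).

Mean accuracy is

M = (2 + a + b − c − d)/4.

Removing feedback tends to suppress pressing chiefly for loss cues. Hold a and c fixed, and lower b by x and d by y. Then

ΔB = x + y, whereas ΔM = (y − x)/4.

Bias therefore increases, and accuracy also increases whenever y exceeds x. Judging by M alone would miss most of the change.

Accordingly, predict a higher B in even blocks, estimate it by block type while adjusting for block number, and inspect all four probabilities. The assumed pattern has modest empirical support, and this inspection tests it.

The algebra identifies no cause. Lower perceived control could produce x and y, as could general caution with a near ceiling.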